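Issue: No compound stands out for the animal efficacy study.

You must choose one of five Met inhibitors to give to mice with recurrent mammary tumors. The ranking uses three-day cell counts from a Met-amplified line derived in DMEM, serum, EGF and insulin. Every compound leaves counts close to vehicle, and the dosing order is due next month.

A growth assay reveals little inhibition when controls barely divide. Met-amplified cells may still require hepatocyte growth factor (HGF), even in serum, EGF and insulin, so postpone the ranking.

Rederive the line with 250 ng/mL HGF from initial plating, alongside a small culture lacking it. Retest every compound and vehicle with and without HGF. Rank by doublings lost against HGF-matched vehicle, where doublings equal log2(final count/starting count), using only conditions whose controls grew. Findings are limited and vary among labs, so confirm the requirement in your vehicle wells.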